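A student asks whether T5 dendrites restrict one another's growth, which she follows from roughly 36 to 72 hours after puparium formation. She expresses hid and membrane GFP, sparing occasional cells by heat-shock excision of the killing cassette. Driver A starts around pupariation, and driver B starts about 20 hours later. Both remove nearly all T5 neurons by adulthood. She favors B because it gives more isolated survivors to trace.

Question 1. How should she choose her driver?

She should choose whichever leaves less membrane during dendrite growth, provided neuropil layers and input targeting stay normal. Hid accumulation, death and clearance can together take days. With B, around half the signal might still be there as growth ends, however empty the adult looks. This is a rough expectation from sparse evidence in a related cell type, so she must measure it.

Question 2. How does she measure it?

She images both ablations and their controls at 36, 54 and 72 hours, and as adults. In the same lobula region and depth, she finds R = mean GFP / mean neuropil counterstain. Loss equals 1 − mean R(ablated) / mean R(control). Controls must match in age, since GFP expression itself changes during development.

Question 3. What would it mean if survivors grew larger with A but kept their orientation with both drivers?

The extra growth would suggest that lingering neighbors restrained survivors under B, although the drivers might also differ in strength. Orientation would appear independent of neighbors only over the hours when those neighbors were mostly absent.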